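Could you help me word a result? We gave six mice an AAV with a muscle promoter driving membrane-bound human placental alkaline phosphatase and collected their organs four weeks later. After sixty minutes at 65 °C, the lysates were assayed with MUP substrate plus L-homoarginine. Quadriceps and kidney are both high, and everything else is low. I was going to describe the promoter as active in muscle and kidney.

These readings arise from any phosphatase still able to cleave MUP, and in mouse kidney that can include substantial endogenous activity despite your heating and inhibitor. Regard the renal value as likely background. Published detail is sparse, so check it directly.

Assay kidneys from several saline-treated mice together with yours, then estimate treated minus saline activity per milligram of protein, with a confidence interval. Also stain kidney sections alongside positive and saline controls, or measure reporter mRNA. Write "active in kidney" only if there is an excess and the second readout confirms it. Until then, call kidney unresolved.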